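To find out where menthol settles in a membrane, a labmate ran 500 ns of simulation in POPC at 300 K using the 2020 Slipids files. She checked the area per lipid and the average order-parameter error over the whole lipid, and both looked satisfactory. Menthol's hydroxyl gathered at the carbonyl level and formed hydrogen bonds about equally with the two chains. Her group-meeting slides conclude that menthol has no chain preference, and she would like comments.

The conclusion is premature, because equal bonding might come from the lipid model. These parameters put both esters at about the same depth, whereas sn-1 is expected to be deeper. Neither of her checks would notice. The area is insensitive, and improved headgroup order masks a roughly fourfold larger sn-1 error in the overall average.

She should simulate menthol-free POPC with the original and 2020 files under identical conditions, then plot each ester's density separately. Subtracting the sn-1 ester's mean distance from the bilayer center from that of sn-2 should leave a positive gap exceeding its block-averaged uncertainty.

She should also compute S = ⟨3cos²θ − 1⟩/2 for individual hydrogens, θ being the C–H angle to the normal, and score each chain against NMR apart from the headgroup and glycerol. A gap above 0.02 between hydrogens on sn-1 C2 or C3 signals spurious splitting.

Expect these checks to favor the original, despite its weaker glycerol description. Whether menthol's bonding will change is unknown, so she should rerun it with the original and present both outcomes.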